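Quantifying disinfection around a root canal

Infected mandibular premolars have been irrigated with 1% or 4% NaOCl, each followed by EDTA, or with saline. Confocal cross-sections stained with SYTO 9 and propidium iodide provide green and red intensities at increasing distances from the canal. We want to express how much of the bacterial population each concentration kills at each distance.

Dentin exposed to NaOCl, especially with EDTA, can stain red even when it contains no bacteria. At depth x, measured red is therefore R = D + B, where D comes from dead cells and B from matrix.

With green signal G, we want f = D/(D + G), but observe F = (D + B)/(D + B + G). Subtracting gives

F − f = (1 − f)B/(R + G).

Thus background inflates apparent killing wherever survivors remain. Because B peaks beside the canal and fades outward, it can create a gradient even when D is zero.

It follows that preparation must exclude NaOCl, or every group acquires B. Use saline, sonically activated 17% EDTA and ultrapure water. Saline controls then lack this background, so estimating it requires uninfected roots given each complete treatment and imaged identically at matching depths and levels.

The evidence is chiefly qualitative and supplies no universal B to subtract. Isolate D by location instead: at high magnification, retain bacteria inside tubules and exclude rings and diffuse matrix. Uninfected roots must yield D near zero. Otherwise, F is confounded and killing must come from culture.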